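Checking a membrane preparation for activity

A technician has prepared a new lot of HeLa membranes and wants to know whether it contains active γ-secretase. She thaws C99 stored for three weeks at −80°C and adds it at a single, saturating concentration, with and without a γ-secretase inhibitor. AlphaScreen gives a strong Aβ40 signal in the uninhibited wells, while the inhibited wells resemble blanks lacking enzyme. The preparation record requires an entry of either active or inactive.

The ordinary comparison with controls answers this question. Substrate storage becomes a concern when a bead assay is used to trace a saturation curve. There, frozen C99 can produce erratic readings at low concentrations, probably because aggregates add disproportionate signal when product is scarce. Estimating Km therefore calls for newly purified substrate and evidence that reaction samples dilute proportionally.

Here, every reaction contains saturating substrate, a condition under which stored C99 can still support high activity. There are no low-substrate points to distort and no curve to fit. The technician can proceed in the usual way.

1. Average the replicate wells for each condition.
2. Subtract the inhibited mean from the uninhibited mean to obtain the γ-secretase-dependent signal.
3. Confirm that this difference clearly exceeds the variation among replicates.

A strong signal that falls to background with inhibitor shows that the membranes cleave C99. She should record the lot as active, along with the substrate concentration and incubation time. A new C99 purification is unnecessary for this decision.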